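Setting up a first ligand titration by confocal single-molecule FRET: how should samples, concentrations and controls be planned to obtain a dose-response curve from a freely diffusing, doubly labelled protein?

Hold the labelled protein at about 50 pM, vary only the ligand, and plot the fraction of molecules in each FRET state against concentration.

1. Prepare the protein. Choose sites whose separation changes near the Förster radius, usually 5 to 6 nm. Remove free dye and aggregates by size exclusion, and confirm that activity survives labelling.

2. Use one buffer throughout. Include 0.01% Tween 20, use low-binding tubes and passivated chambers, and keep any DMSO constant at 1% or less.

3. Measure the endpoints first. If apo and saturated samples differ by less than about 0.1 in efficiency, consider other labelling sites.

4. Plan about 12 concentrations. Use zero plus a two- to threefold series spanning roughly 100-fold either side of the expected Kd. Ligand depletion is negligible unless Kd is subnanomolar.

5. Make each point separately. Dilute protein from a nanomolar stock, incubate for 15 to 30 minutes, and seal the chamber. Recheck a low concentration later, since these equilibrate slowest.

6. Collect several thousand doubly labelled bursts per point. This usually takes 15 to 30 minutes at about 50 to 100 µW. Keep temperature fixed, shuffle the order, and use alternating excitation if available to exclude singly labelled molecules.

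7. Run controls. Before titrating, measure buffer and the highest ligand concentration alone for background at each excitation wavelength. Ligand vastly outnumbers protein, so even faint fluorescence can hide bursts, and a dose that works at 532 nm may be too bright at 488 nm. If so, lower the top dose and check that it still saturates, or use a redder donor. Measure singly labelled protein with and without ligand for crosstalk and quenching. An inactive analogue or binding mutant tests specificity, and repeating apo at the end reveals drift.

8. Analyse everything alike. Correct for each concentration's own background, plus leakage, direct excitation and gamma, then fit the histograms with shared peak positions and widths. Fit the fractions to a binding isotherm with free plateaus, taking errors from three independent titrations.

If one peak slides instead of two exchanging area, the states may interconvert faster than the millisecond transit. Plot mean efficiency instead, once the controls exclude ligand background and dye effects.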